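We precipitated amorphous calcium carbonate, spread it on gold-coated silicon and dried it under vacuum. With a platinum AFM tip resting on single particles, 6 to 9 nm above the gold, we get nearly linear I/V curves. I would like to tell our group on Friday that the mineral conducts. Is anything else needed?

Yes, you need references, because leakage can give insulators such curves up to roughly 20 nm, far beyond tunnelling range. Some labs find much lower limits, so check yours. Measure vaterite and gold particles with the same substrate, tip type and settings. Plot the near-zero-bias slope against the contacting tip's height above the substrate. Credit your mineral only at heights where vaterite has dropped to noise and gold remains high, using thicker, continuous pieces if necessary. Until then, tell your group that you saw current but could not distinguish it from leakage.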